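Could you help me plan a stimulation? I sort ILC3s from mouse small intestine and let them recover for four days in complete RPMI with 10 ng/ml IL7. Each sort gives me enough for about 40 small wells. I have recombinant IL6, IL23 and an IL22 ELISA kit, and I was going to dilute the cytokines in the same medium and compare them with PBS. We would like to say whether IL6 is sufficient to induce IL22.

The 10 ng/ml IL7 in your medium is enough to act as a costimulus. IL7 can produce hardly any IL22 alone while amplifying a weak IL6 signal, so your PBS wells could look clean and subtracting them would still overstate what IL6 does. The evidence comes from one lymphoma line, and this plan tests whether it holds in your ILC3s.

1. Wash the cells thoroughly. Resuspend them and dilute every stimulus in medium lacking IL7.
2. Split them into two arms, and restore 10 ng/ml IL7 to one.
3. Give each arm five treatments in quadruplicate: PBS, IL6 at 1, 10 and 50 ng/ml, and IL23 at 10 ng/ml. This fills 40 wells. After a poor sort, sacrifice a dose but keep both arms. Retain a submaximal dose, since saturation can mask synergy.
4. Collect supernatants at 24 hours for ELISA, and count viable cells in every well.
5. For each dose, calculate A = IL6 alone − PBS and B = IL6 with IL7 − IL7 alone. A addresses sufficiency. A positive B − A across independent sorts indicates a more than additive response.
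6. Repeat the arithmetic using IL22 per viable cell, and confirm that the IL7-free arm responds to IL23. Cells that are dying without IL7 can give the appearance of synergy.
7. If that arm deteriorates, shorten the assay or find the lowest IL7 concentration that preserves viability. Describe any response obtained with that support as conditional on IL7.

The 24-hour harvest limits deprivation, but the known enhancement was seen at 48 hours, so an early negative does not exclude it. Washing also may not undo four days of priming. If A is convincingly positive, write that IL6 induces IL22 without concurrent IL7 in cells previously cultured with it.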